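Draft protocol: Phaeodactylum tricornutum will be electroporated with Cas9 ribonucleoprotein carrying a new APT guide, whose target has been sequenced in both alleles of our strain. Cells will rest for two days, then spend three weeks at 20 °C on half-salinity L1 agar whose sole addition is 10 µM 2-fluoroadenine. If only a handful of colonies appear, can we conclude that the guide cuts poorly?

Comments: A mismatch in one allele would be the usual worry, but your sequencing covers that.

My concern is that editing is scored only after newly altered cells have grown under selection. Any that the medium fails to recover look like cells that were never edited. Your plates lack adenine and will undercount knockouts, so you could discard a good guide.

Adenine substantially improves recovery here without spoiling selection, although it harms wild-type cells and knockouts lack the enzyme that salvages it. The reason is unknown. Please revise as follows.

1. Prepare agar with 10 µM 2-fluoroadenine and 5 µg/ml adenine.
2. Split one pilot transformation equally between this and your original agar.
3. Plate a guide-free control on both, where it should give no colonies.
4. Restreak, genotype both alleles, and judge the guide by confirmed knockouts per cell plated on the supplemented agar.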